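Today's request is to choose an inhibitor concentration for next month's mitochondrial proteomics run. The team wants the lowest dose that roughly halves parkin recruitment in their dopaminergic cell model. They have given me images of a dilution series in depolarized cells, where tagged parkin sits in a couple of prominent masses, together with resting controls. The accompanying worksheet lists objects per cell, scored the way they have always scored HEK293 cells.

I risk choosing too high a dose from this worksheet. Those masses can fade and contract well before they vanish, so object number may stay flat through partial inhibition, however good the controls look.

I'll remeasure each cell for summed punctum area and mean punctum intensity over mean remaining cytoplasmic intensity. Punctum-free cells have zero area and no ratio, so I'll tally them as well. I'll choose a provisional dose from the new curves, then confirm it on a fresh plate at the planned harvest time, checking survival and mitochondrial clustering.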